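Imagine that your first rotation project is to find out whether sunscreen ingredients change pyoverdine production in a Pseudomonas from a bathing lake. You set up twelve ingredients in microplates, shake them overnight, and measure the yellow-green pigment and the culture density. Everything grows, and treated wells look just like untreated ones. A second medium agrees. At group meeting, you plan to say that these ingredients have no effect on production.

Before you say it, ask whether your controls were free to make much pigment. Production depends partly on oxygen, and even a shaken well can be short of it. With output already restricted, an inhibitor may have little visible effect. Hidden reductions can range from roughly a quarter to three-quarters or more.

So change the vessel. Shake 5 mL cultures in 50 mL Erlenmeyer flasks at about 180 rpm, using one of your media. Include all twelve ingredients at the highest screened concentrations that preserve growth. Set up matching plates, and give both formats solvent controls and at least three biological replicates.

Sample at comparable growth phases. Read the supernatants at 405 nm, correct with ingredient-only blanks, and divide by density. Within each format, divide treated by control to get R and its confidence interval. Claim no substantial effect only if both intervals exclude meaningful change. If the formats disagree, present both.

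Remember that the evidence comes from one strain, and oxygen is only a plausible cause. Varying the fill of identical flasks helps you test it.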